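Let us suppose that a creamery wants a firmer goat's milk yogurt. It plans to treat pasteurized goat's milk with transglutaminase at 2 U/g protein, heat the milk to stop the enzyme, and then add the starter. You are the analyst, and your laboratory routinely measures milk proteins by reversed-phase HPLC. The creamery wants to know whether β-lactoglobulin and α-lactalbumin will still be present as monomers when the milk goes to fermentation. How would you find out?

Most of you would inject treated and untreated milk, compare the whey peaks, and call the proteins preserved if the areas held up. After all, the enzyme prefers casein. But in pasteurized skim cow's milk treated with Activa YG, those peaks can grow while the whey monomer bands on a gel fade with dose. Whether goat's milk does the same is unsettled, so begin with the gel and let it check your chromatograms.

Divide one lot of milk into portions at 0, 1, 2 and 3 U/g protein. Incubate and heat them identically. Keep a further enzyme-free portion out of the inactivation heating, so that you can see what that step does alone.

Now comes the part that matters most. Load equal amounts of milk on a 4–20% gradient SDS-PAGE gel, without reducing agent, beside milk protein standards. Find the two whey monomer bands, and compare each treated lane with the heated zero-dose lane. If they weaken as the dose rises, monomer is being lost, whatever the peaks say. A second reversed-phase method cannot do this job for you. Cross-linked protein eluting under the whey peaks is a likely, though unproven, source of the trouble.

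Your answer will be qualitative. If the creamery needs a percentage, try calibrated densitometry first.

Before you blame any change on cross-linking, put milk containing the same dose of previously inactivated enzyme through both the HPLC and the gel, because the preparation has other ingredients. Run a reducing gel too, because disulfide aggregation can also weaken bands under non-reducing conditions.

Then make the call. Tell the creamery that its whey monomers are preserved only if the treated bands match those of the heated control. If they fade, report a loss.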